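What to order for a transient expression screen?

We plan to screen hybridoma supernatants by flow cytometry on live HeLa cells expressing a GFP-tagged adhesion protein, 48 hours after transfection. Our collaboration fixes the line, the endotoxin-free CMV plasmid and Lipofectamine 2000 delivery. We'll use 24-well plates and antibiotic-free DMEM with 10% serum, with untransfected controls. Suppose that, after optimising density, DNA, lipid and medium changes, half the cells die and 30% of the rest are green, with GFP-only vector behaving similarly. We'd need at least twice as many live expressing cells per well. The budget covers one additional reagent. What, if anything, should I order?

You currently get about 15 live green cells per 100, and you need 30. Preventing all the death would just reach that if the rescued cells were also 30% green. It could do considerably better if the dying cells are those that took up most DNA, which is plausible, so the cause of death matters.

Toxicity from the adhesion protein would suggest changing expression, but GFP alone behaves similarly. Endotoxin and antibiotics are already excluded. Direct membrane damage by the lipid may contribute, although optimising dose, density and medium changes should have removed much of the avoidable part. An enhancer that pushes in more DNA could simply kill more cells.

That leaves what the cells do over the following two days. Cytoplasmic plasmid and lipoplex stress trigger defensive responses that can suppress expression and end in apoptosis, steadily removing successful transfectants before you stain. A STING, TBK1 or JAK inhibitor might help, but DNA sensing varies among HeLa stocks, and blocking interferon signalling need not prevent death. With one purchase, I would aim at the caspases, where several of these routes converge.

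Would blocking them merely change how the cells die? In some lines it diverts them into necroptosis, but HeLa generally lacks the RIPK3 needed for that. Cells with damaged mitochondria may still fail eventually, but yours only have to keep an intact membrane and display antigen at 48 hours. The inhibitor does need to last that long, which favours Q-VD-OPh over the less stable, less selective Z-VAD-FMK.

Order Q-VD-OPh and use it at about 20 µM from transfection until harvest, including in any replacement medium. I think an improvement is likely and a full doubling somewhat better than even. Before spending supernatants, compare it with DMSO on one plate, counting absolute numbers of green, viability-dye-negative cells per well, since percentages could hide the gain.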